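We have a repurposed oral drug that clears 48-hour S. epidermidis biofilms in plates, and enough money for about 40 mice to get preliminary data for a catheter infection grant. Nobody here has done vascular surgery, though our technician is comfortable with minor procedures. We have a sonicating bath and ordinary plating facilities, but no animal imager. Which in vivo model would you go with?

I'd use the mouse subcutaneous catheter model, which needs only a small incision and CFU counts.

Split 1 cm segments lengthwise, since intact lumens plug with host tissue and can shelter bacteria from an active drug. Colonize them with a strong biofilm former such as RP62A for 24 hours, rinse, and implant one per flank, open side down against the tissue, under anesthesia with analgesia. Mice can clear S. epidermidis, so spend eight on confirming that infection lasts nine days and checking oral exposure.

Randomize the rest into four groups of eight: vehicle, your drug, rifampicin plus vancomycin, and a baseline group harvested when dosing starts. Treat from 48 hours for seven days, then rinse, sonicate for five minutes, vortex and plate. Culture surrounding tissue separately, and average catheters within each mouse.

This model lacks blood flow and won't show clearance of a closed lumen, so propose jugular catheters in the grant, or buy precannulated animals if your drug is intended as a lock.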